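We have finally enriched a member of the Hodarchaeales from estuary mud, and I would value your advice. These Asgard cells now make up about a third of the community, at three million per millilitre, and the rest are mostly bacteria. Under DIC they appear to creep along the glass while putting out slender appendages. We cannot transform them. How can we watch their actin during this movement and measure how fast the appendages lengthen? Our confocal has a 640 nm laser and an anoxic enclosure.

Live actin movies of untransformed cells come from a dye that crosses the membrane and attaches to filaments. The picture depends on how well it does so in that organism, and binding may disturb the filaments. A reputation earned in animal cells is therefore a poor guide. In Ca. Lokiarchaeum ossiferum, FastAct_X and SiR-actin are extremely faint, while original FastAct stains well but leaves protrusions growing at something like half speed.

Begin with that original, sold as SPY650-FastAct. Your culture clears the requirements of a million target cells per millilitre and 20% abundance, so sample it in late exponential or stationary phase. Mix in 1 µl of stock per millilitre. Working anaerobically, seal it in a bare glass chamber, as poly-L-lysine can hinder the movement you want to see. Prepare a matching chamber without dye, and leave both for a minimum of three hours.

Keep the enclosure anoxic and start near 22 °C. Scan at 640 nm every 10–30 seconds with just enough power to distinguish appendages. Film the dye-free chamber by DIC. After aligning each cell on its body, make kymographs along the appendages and calculate length gained per minute. Publish the dye-free value as the natural rate, with the stained value divided by it as your measure of disturbance.

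For specificity, look for darkness in the bacteria and in undyed cells. Then treat separate samples with swinholide A. Going by Lokiarchaeum, about 50 ng/ml should stop extension and crawling, and 100–250 ng/ml should partly reduce fluorescence. Cytochalasin B hardly affects that species even at high doses, so it would tell you little.

This guidance rests on a single species, and the size of the slowdown is uncertain. Try other probes alongside if you can spare cells, and titrate down to the least dye that still shows moving appendages.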